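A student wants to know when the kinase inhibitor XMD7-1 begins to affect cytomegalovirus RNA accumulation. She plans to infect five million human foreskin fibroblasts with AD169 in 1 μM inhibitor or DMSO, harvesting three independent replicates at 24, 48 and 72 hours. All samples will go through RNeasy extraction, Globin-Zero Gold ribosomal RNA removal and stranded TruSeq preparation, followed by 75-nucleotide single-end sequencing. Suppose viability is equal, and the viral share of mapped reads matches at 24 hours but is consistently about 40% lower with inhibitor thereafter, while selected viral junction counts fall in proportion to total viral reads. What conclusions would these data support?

Let's follow the RNA. We start with equally viable cultures, and RNeasy loses mostly RNAs below about 200 nucleotides, keeping viral messages and long noncoding transcripts. Globin-Zero Gold then removes ribosomal and globin RNA, the latter irrelevant in fibroblasts. Could depletion distort our comparison? It may lose some transcripts or retain unspliced precursors, but both arms meet the same probes. To explain our result, it would have to remove about 40% more viral RNA specifically from treated samples, repeatedly, and only after 24 hours. That is implausible.

Next, stranded 75-nucleotide reads capture only some junction-spanning fragments, but with similar efficiency in both arms. Finally, we divide by mapped reads, so we obtain a share. Host RNA would need to rise by at least two-thirds to explain the drop alone, which is much less likely than reduced viral accumulation.

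We can conclude that XMD7-1 reduces relative viral RNA accumulation, with the effect becoming detectable between 24 and 48 hours and persisting at 72. The proportional junction decline gives no evidence of altered splicing at those junctions. These data do not tell us when the drug first engages its target, or whether transcription, RNA stability or genome replication is responsible.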